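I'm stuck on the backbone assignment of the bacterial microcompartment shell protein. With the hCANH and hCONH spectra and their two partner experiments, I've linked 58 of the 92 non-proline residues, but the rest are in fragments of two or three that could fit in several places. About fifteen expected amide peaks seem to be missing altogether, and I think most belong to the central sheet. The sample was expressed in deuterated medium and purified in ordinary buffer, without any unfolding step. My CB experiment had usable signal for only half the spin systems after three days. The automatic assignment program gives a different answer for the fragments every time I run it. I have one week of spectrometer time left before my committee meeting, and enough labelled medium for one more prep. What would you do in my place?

Your sheet amides are probably still deuterated, so I'd spend the last prep on back-exchange.

1. Test unfolding in 6 M guanidinium chloride and refolding in H2O on unlabelled protein, checking assembly by gel filtration and electron microscopy.
2. If refolding fails, soak your existing sample at pH 8.5 to 9 and 37 °C for several days, if it tolerates that. Exchange may be partial. Fully protonated protein is better if you can spin at 100 kHz.
3. Check for new peaks by hNH, then spend two days on hCANH and hCONH, two on their partners and three on amide-to-amide linking, such as hNcocaNH. Skip further CB averaging.
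4. Fix your 58 residues in the program and accept only placements recurring in 80% of runs.

Meanwhile, 58 of 92 with an explanation is respectable committee material.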